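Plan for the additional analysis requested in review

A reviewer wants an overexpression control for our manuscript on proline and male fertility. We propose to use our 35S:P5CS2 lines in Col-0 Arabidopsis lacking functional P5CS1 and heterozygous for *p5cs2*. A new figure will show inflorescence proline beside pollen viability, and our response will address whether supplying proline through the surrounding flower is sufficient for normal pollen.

Floral readings in these lines reflect watering as well as genotype. Plain water leaves proline low despite 35S, which would make the control uninformative. Mild salt lifts it to near unstressed wild-type values, while pollen defects persist without evident aggravation.

The existing lines, wild type and untransformed mutant will all receive 100 mM NaCl twice weekly from first flowering through final sampling, allowing us to distinguish treatment effects from transgene effects. Since proline does not overaccumulate, we will present the figure to the reviewer as a test of restored floral proline.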